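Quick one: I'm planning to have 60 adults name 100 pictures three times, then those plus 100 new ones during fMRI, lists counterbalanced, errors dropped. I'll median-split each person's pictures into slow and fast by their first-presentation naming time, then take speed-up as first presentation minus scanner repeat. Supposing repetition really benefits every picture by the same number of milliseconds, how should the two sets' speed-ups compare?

I picture myself as a participant meeting each picture for the first time. Some are slow because the name really is hard to retrieve. Others are slow because I blinked, drifted or was still dwelling on my last mistake. By the time I'm in the scanner, the hard names are still hard, but those passing states have gone. My slow set therefore collected bad luck that won't recur, and my fast set collected good luck.

Since the same measurement both sorts the pictures and starts the subtraction, that luck enters the speed-up. It would be negligible only if single naming times were highly reliable, and they aren't. As a rough illustration, if the sets initially differ by 300 ms and half of that is transient, a uniform 100 ms benefit appears as 175 ms for slow pictures and 25 ms for fast ones. Lying in a noisy scanner may slow me too, but that should shift both sets similarly.

So I expect the slow set to show a clearly larger speed-up through regression to the mean, despite identical true benefits. I would instead classify pictures using independent norms or the other participants' times, then compare repeated with new pictures inside the scanner at each difficulty level.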